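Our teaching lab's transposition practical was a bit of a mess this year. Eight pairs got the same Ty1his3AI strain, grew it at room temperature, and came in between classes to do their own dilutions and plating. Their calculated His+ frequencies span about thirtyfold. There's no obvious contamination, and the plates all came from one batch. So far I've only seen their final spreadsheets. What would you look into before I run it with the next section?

I'd look first at timing and temperature. Pairs harvested at different times, and His+ frequency can fall severalfold as cultures enter stationary phase. Ty1 transposition is also so temperature sensitive that a sunny bench or radiator matters. Ask where each tube sat and when it was plated, and see whether the older, denser cultures gave lower frequencies.

Get the raw counts, dilutions and plated volumes too, and recalculate everything. Tenfold errors are easy, and settled yeast makes sampling erratic. Odd viable counts suggest handling, while similar totals with scattered His+ counts suggest temperature or jackpots from early events. Counts below about 20 add considerable noise.

Before the next section, try the protocol yourself on six cultures to see the natural spread. Then use one 20 to 22°C incubator, vortexing before every transfer and the median of three cultures per pair. Fix the inoculum and harvest time so cultures are mid-exponential, around 10⁷ cells/mL, and plate immediately. Having everyone also plate one shared culture will expose handling differences.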